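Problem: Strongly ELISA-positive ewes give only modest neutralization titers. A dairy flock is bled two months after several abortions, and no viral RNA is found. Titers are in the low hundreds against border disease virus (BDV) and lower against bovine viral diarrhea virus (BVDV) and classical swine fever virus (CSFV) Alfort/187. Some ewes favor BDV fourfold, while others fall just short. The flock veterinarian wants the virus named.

Possible cause: BDV may be winning because the best match is absent. Alfort/187 is genotype 1, which antibodies to the CSFV-related Italian ovine pestivirus can neutralize poorly. Their genotype 2 titers can be tens of times higher.

Remedy: Repeat the test with genotype 2 CSFV included, preferably both Diepholz and Catalonia01. Another genotype 1 strain is unlikely to help. Run these alongside Alfort/187, BVDV-1, BVDV-2, two BDV strains including a local isolate, and the ovine virus if you can get it. Allow for endpoints in the tens of thousands.

Interpretation: For each ewe, keep the maximum titer per species and divide first place by second. Look for ratios of four or more that agree between ewes. Report probable BDV only if its lead survives. If genotype 2 exceeds both BDV and BVDV fourfold, suspect a CSFV-related ovine virus and have the veterinary authority rule out CSFV.

Confirmation: This pattern's specificity is unknown. Sequence RNA from later fetuses or weak lambs, since CSFV E2 ELISAs and some CSFV PCRs also cross-react.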